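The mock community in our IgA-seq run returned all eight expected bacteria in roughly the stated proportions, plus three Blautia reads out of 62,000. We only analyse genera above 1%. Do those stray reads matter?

No, they don't matter. Three reads in 62,000 is about 0.005%, roughly 200 times below your cutoff, and recovering all eight members in the expected proportions means the mock has passed.

Blautia is common in gut samples, so the reads probably came from your other libraries through index misassignment or a trace of carryover between wells. Both are routine at this level. There's no need to rerun anything, subtract reads or remove Blautia from your results.

Go ahead with the analysis, applying the 1% threshold to decide which genera to include and then keeping their actual counts in both fractions. Zeroing a value just below 1% in one fraction would exaggerate its IgA score. Record the 0.005% in your QC notes as a baseline for future runs.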